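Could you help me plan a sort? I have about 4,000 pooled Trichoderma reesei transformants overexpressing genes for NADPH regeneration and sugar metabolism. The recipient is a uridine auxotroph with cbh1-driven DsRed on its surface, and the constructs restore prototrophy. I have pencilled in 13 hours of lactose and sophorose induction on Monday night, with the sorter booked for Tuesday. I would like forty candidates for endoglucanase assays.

Move the booking to Friday. On Tuesday your best clones may be indistinguishable from the recipient, probably because young germlings secrete too little to strain their metabolism.

On Monday, inoculate library and parent spores into minimal medium with 2% glucose at 28 °C. After 24 hours, transfer a tenth of the volume to minimal medium with 2% microcrystalline cellulose, shaking at 160 rpm.

On Friday, 72 hours later, make protoplasts using 10 mg/mL lysing enzymes and 1 mg/mL cellulase at 30 °C in buffer with about 1 M sorbitol. You will still have enough DsRed to sort on. Filter away debris, lower the pressure, and look for events brighter than the parent. The best harvest time is not known, so keep spare flasks going in case the profiles overlap.

For forty survivors, collect about 120 protoplasts individually in glucose minimal medium with 1 M sorbitol. Give them 96 hours at 28 °C before plating.

Measure endoglucanase around induction day five, relative to mycelial protein. Include unsorted clones and a marker-complemented parent, because your auxotroph could exaggerate the gains.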